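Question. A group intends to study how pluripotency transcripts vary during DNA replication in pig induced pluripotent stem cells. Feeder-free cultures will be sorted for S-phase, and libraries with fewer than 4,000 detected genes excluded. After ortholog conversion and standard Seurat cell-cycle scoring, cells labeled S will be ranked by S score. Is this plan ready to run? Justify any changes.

Model answer. Both selection and ranking depend on a proxy established outside the system under study. A proxy can weaken on transfer, or follow only part of the process. If the decision rule treats weak evidence as a separate state, true cases are silently reassigned.

The proxy here is expression of human tumor markers, and the separate state is G1, which requires only that both scores be negative. The group risks retaining a narrow slice of S-phase and concluding that transcripts are steady when they change outside that slice.

Mouse embryonic stem cells give grounds for concern. When verified S-phase cells are scored alone, most can be labeled G1, far exceeding the quarter that zero-centered scores imply. The few labeled S are early in replication, and those labeled G2/M are late. Species or cell-type mismatch is the suspected explanation, so a similar failure in pig cells is plausible but unproven.

The plan needs revision, because S-phase progression markers cannot be assumed to transfer. The group should recover DNA and RNA from each cell and add G1 controls. It should calculate 100 × replicated bins / analyzed bins, omitting X, abnormal chromosomes and blacklisted regions. Plotting default labels against this score would test the suspicion. All cells scoring 10–90% should be retained regardless of label, and pig markers chosen by fitting log expression against the score. A diffusion map built from them should then be checked against replication and confirmed in independent cells of the same type.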